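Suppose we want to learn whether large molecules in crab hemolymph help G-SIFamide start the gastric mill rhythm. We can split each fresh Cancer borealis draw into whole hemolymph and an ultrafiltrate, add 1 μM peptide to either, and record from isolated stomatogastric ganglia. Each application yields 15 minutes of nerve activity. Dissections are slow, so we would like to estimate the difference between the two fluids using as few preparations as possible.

Let W and F be the mean responses of fresh ganglia to peptide in whole and filtered hemolymph. We want W − F.

Peptide in whole hemolymph leaves only a small fraction, r, of gastric mill responsiveness for hours afterward. Let s be the corresponding fraction after filtrate. Testing whole hemolymph first gives W and rF, while the reverse order gives F and sW. In this simple model, averaging both orders gives:

Estimated difference = [(1 + s)W − (1 + r)F] / 2.

If both fractions are near zero, we lose about half the difference. If they are unequal, we can create a difference where none exists. Pyloric responses cannot supply a correction, because they survive the exposure. Only first exposures are free of r and s, so each ganglion should receive one fluid.

1. Assign ganglia randomly to whole hemolymph or filtrate.
2. Enclose each desheathed ganglion in a 300–500 μL petroleum jelly well. Exchange solutions three times, and treat controls alike because static wells warm.
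3. Cut descending inputs and allow 30 minutes of rest.
4. Give 15 minutes of saline and 15 of 1 μM peptide in saline, which does not detectably desensitize. Superfuse saline for 60–90 minutes.
5. Give the assigned fluid, fresh and chilled, for 15 minutes, then immediately for 15 more with newly added 1 μM peptide.
6. Omit the first minute and grade four 200-second segments as rhythmic, irregular, or nonrhythmic. Require inferior cardiac bursts of one second or longer, pyloric interruptions, and coordinated gastric neuron firing, without demanding strict alternation.
7. Calculate rhythmic segments divided by four for each ganglion. The difference between group means estimates W − F. Compare long burst counts likewise.

The value of s is unknown. To estimate it, wash and repeat the filtrate treatment, analyzing that repeat separately.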